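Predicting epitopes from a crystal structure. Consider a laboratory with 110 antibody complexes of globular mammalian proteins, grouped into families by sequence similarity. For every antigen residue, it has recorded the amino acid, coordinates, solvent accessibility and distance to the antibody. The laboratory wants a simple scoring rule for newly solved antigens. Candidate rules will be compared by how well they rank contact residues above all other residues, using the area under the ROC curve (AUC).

The negatives in this evaluation include the protein core. A rule therefore earns credit for recognising surface-like composition, and its propensity table should preserve that information. Restricting the background to exposed residues removes much of it. Geometric exposure is an incomplete substitute, probably because neighbourhood composition describes a region in ways that geometry misses.

Within training folds split by family, label residues within 4 Å of the antibody as epitope and use every other residue, however deeply buried, as background. Down-weight redundant sequences, add pseudocounts and calculate L(a) = log[p_epitope(a)/p_background(a)].

For each position, obtain S by summing L over residues within a Cα distance k, weighting a residue at distance d by 1 − 0.8d/k. Search k from 4 to 28 Å, expecting a wide radius to do well. Finally, tune α in (1 − α)S + αE, where E is the negated neighbour count in the half-sphere facing the side chain. Use the antibody-free biological assembly for both terms. Expect E to add only about 0.01 AUC, whereas aggressive background filtering can cost several times that.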